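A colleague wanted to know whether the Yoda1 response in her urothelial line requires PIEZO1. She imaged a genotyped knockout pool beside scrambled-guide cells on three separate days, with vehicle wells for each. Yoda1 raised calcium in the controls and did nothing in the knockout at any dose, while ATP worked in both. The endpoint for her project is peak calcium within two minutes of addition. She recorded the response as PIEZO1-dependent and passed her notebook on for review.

The usual reading credits PIEZO1 once the knockout loses its calcium signal, which can mislead when extended to days of treatment. Slow Yoda1 effects often disappear too, but some partly persist. Reports are mixed, so check each such endpoint in your own cells, using validated null clones before calling anything off-target.

Here, however, the two-minute calcium peak is itself the endpoint. She tested it directly, and ATP shows that the cells can still signal. Nothing is being extrapolated, so her conclusion stands as written.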